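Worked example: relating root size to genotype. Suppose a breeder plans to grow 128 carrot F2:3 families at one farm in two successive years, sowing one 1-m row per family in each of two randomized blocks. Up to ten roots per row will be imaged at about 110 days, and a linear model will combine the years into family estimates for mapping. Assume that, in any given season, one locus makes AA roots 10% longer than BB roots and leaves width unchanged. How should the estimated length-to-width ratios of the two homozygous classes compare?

Start with a single season. If BB roots have mean length L and width W, their ratio is L/W. AA roots have length 1.10L and the same width, so their ratio is 1.10 times L/W. An F2 plant homozygous at the locus passes that genotype to all its selfed offspring, so the F3 rows show the full difference between the homozygotes. With ordinary segregation, about 32 of the 128 families will fall in each homozygous class.

Could differences between the two seasons distort the comparison? Weather may well make roots longer or thicker in one year, but every family is grown in both, and the locus has the same proportional effect in each. If BB ratios averaged 5.0 in one year and 6.0 in the next, AA ratios would average 5.5 and 6.6. The combined means would be 5.5 and 6.05, which still differ by 10%.

Short rows and uneven stands will make individual family estimates noisy. However, randomization keeps field position from systematically favouring either genotype, and each class mean draws on roughly 128 rows and up to about 1,280 roots. Unlinked loci add scatter among families without consistently favouring either class.

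The estimated length-to-width ratio should therefore be about 10% higher in AA than in BB families, give or take sampling error, so AA roots will look more slender.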